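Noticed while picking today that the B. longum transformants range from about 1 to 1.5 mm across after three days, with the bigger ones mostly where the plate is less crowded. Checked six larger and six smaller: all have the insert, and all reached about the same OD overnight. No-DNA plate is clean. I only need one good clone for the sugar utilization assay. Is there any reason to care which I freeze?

No, any of the twelve should be fine. Colonies grow larger where they have fewer neighbors competing for nutrients and acidifying the agar, and 1 to 1.5 mm is an ordinary spread. With the insert in all of them, similar overnight growth and a clean control plate, nothing suggests two different populations.

I'd take a well-isolated colony, simply because it's the most likely to be clonal, and do the following:

- Restreak it once on selective agar and grow a single colony with antibiotic to late exponential or early stationary phase. Cultures left sitting in their own acid survive freezing less well.
- Freeze two or three vials at -80 °C in 15 to 25% glycerol. Keeping a second clone as a spare costs almost nothing.
- Sequence the insert from the stocked clone if you've only checked it by PCR.

For the sugar assay, wash the inoculum in sugar-free medium so that carried-over glucose doesn't look like utilization. Run an empty-vector strain alongside at the same starting OD, with no-sugar and glucose or lactose controls.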